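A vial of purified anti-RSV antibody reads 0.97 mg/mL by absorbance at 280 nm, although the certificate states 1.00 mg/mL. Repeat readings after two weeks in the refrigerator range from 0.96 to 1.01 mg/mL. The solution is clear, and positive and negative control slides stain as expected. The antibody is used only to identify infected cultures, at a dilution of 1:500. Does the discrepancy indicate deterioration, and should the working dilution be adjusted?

No, this does not indicate deterioration, and you should keep using the antibody at 1:500.

A 3% difference is within the ordinary variation of an A280 measurement, and your repeat readings span the certificate value. Small differences in blanking, instrument or extinction coefficient easily account for it. Even if 0.97 mg/mL were exact, your working concentration would be 1.94 rather than 2.00 µg/mL, which would make no visible difference to staining.

The control slides are your best evidence. Absorbance measures how much protein is present and says little about whether it still binds, whereas correct positive and negative staining shows that the antibody does the job you need. Record the readings, keep 1.00 mg/mL as the nominal concentration, and don't spend more stock on measuring it.

Routine care is all it needs:

- Store it tightly capped, as the supplier directs, and protect it from light if it is conjugated to a fluorophore. If freezing is recommended, use small aliquots to avoid repeated thawing.
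- Spin the vial briefly before opening to collect liquid from the cap.
- Prepare the working dilution on the day, for example 4 µL in 2 mL of your usual diluent, since very small volumes are harder to pipette accurately.
- Keep including both controls, and save an image of the current positive slide with its exposure settings so that gradual fading is easy to recognize.

I would only revisit this if the positive control weakens over successive runs, background rises, or the stock turns cloudy. In that case, try fresh control slides and detection reagents first, then compare 1:250, 1:500 and 1:1,000, ideally alongside a new vial.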